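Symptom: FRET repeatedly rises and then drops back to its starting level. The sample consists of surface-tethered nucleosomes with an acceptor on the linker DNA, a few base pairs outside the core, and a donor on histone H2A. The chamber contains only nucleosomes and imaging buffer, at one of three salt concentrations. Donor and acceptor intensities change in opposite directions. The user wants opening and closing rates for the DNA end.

Likely cause: The DNA end is wrapping and unwrapping, and ordinary two-state analysis applies.

Similar traces need more care when a remodeller pulls a linker dye into the core. The dye may obstruct sliding so that the DNA slips back, and enzyme binding alone can also give rises and resets. Evidence for obstruction is limited and varies between labs, so anyone doing that experiment should check labelled against unlabelled nucleosomes on a sliding gel and record traces without ATP. This chamber holds no remodeller to bind the nucleosome or pull on its DNA, so those controls are unnecessary.

Action: Select molecules from one octamer labelling class. Cut each trace at the first bleaching event and remove acceptor blinks, which can resemble opening. Fit a two-state hidden Markov model and collect the dwell times. If they are exponentially distributed, the opening rate is 1 divided by the mean high-FRET dwell, and the closing rate is 1 divided by the mean low-FRET dwell. Report both at each salt concentration, noting that events shorter than a frame will be missed.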